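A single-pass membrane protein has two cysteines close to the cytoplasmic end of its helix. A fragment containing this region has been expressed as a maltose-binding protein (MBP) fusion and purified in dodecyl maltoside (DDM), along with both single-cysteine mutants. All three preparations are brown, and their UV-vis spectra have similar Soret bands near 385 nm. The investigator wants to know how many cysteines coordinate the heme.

**1. How can three different proteins give the same spectrum?**

A band near 385 nm can come from heme with one thiolate ligand or from free hemin. Mutating one cysteine of a two-thiolate site can produce it, but so can a detergent that dislodges a ligand while leaving heme bound. The wild type then resembles its mutants, and reading the spectra at face value undercounts the cysteines.

**2. What should be done before assigning ligands?**

Purify the wild type in two detergents, starting with Triton X-100. Make the Triton fresh and keep it cold and dark, since peroxides alter heme spectra.

Divide membranes suspended in 50 mM Tris, pH 7.4, with 150 mM NaCl. Solubilize half in 1% Triton and half in 2% DDM for one hour at 4°C, then centrifuge at 40,000 × g for 30 minutes. Equilibrate and wash amylose columns with 0.1% Triton or 0.2% DDM, respectively, using a tighter-binding MBP variant to accommodate DDM. Elute by adding 10 mM maltose and scan against the matching elution buffer. Assay protein separately, because Triton absorbs at 280 nm.

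Bands near 370 and 450 nm suggest two thiolates, while a mere shoulder at 450 nm may indicate partial disruption. Bands near 360 and 421 nm suggest thiolate plus nitrogen. If the detergents disagree, purify wild type and mutants together in whichever preserves six-coordination, compare band shapes, and report both conditions.

**3. How far can the assignment be trusted?**

It needs support from heme and protein coeluting on gel filtration and from electron paramagnetic resonance. Also add imidazole to an aliquot, where bands near 360 and 421 nm support a remaining cysteine. Evidence for the detergent effect is thin, and some proteins are unaffected, so Triton needs checking too. These tests establish neither native membrane coordination nor whether both ligands belong to one subunit.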